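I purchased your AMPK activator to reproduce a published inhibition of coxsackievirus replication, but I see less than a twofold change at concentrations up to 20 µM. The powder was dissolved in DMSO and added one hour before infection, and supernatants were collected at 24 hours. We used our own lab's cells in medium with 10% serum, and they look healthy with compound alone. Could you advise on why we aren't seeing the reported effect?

The most likely explanation is that the compound is not activating AMPK sufficiently in your cells, although a 24-hour harvest could also hide an effect. I would check the following, in order:

1. Confirm activation. Treat uninfected cells for 1, 4 and 24 hours, then blot for phospho-ACC (Ser79) and total ACC. This is more reliable than phospho-AMPK alone, as direct activators can work with little change at Thr172. Wash cold and lyse quickly with phosphatase inhibitors, since handling stress raises the baseline.

2. Check concentration and serum. Effective levels vary widely: AICAR typically needs 0.5 to 2 mM and A-769662 often 50 to 100 µM, whereas MK-8722 generally works at low micromolar levels or below. Compare 2% and 10% serum, because protein binding can reduce activity. If you increase the dose, recheck viability, look for precipitate and keep DMSO matched at 0.5% or less.

3. Consider the cells. HeLa and A549 lack functional LKB1 and respond poorly to activators that depend on it, such as metformin and AICAR. Use the paper's cell line, or try a direct activator.

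4. Adjust the exposure and harvest. Keep the compound present during and after infection, replacing it after washes, and try a 4-hour pretreatment. Coxsackievirus completes a cycle in roughly 6 to 8 hours, so treated cultures may catch up by 24 hours. Match the published strain and MOI, and measure infectious titers at 8, 12 and 24 hours.

The quickest first experiment is the phospho-ACC blot at both serum levels, with a second AMPK activator as a control. If only the control works, try a fresh stock, then send us the lot number and blot so we can investigate. If neither works, suspect the cells or the assay. If phospho-ACC rises clearly but early titers remain unchanged, the published effect may be specific to that cell line or strain, or independent of AMPK.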